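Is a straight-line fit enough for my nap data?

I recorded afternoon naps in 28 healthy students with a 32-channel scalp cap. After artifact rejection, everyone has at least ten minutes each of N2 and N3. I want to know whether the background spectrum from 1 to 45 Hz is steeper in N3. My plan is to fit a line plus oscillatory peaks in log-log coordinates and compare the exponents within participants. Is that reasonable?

Your electrodes are on the scalp and your stages are N2 and N3, which is where a straight background tends to work well. Go ahead.

The case that needs more care is intracranial sleep EEG. Those spectra bend within 1–45 Hz, and the bend moves lower in N3, steepening a fitted line while the decay above it barely changes. Knee frequency is then the better outcome. In scalp N2 and N3, an extra knee parameter generally does not earn its place, so that expectation doesn't carry over to your naps.

Compute Welch spectra with identical settings for both stages, and fit log10 P(f) = b − χ·log10 f with peaks, so that spindles don't tilt the line. Look over the residuals as you would for any fit. Average χ across a channel set chosen in advance, giving one value per student per stage. Then run a paired t-test and report the mean N3 minus N2 difference with its confidence interval. A positive difference means the background is steeper in N3.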